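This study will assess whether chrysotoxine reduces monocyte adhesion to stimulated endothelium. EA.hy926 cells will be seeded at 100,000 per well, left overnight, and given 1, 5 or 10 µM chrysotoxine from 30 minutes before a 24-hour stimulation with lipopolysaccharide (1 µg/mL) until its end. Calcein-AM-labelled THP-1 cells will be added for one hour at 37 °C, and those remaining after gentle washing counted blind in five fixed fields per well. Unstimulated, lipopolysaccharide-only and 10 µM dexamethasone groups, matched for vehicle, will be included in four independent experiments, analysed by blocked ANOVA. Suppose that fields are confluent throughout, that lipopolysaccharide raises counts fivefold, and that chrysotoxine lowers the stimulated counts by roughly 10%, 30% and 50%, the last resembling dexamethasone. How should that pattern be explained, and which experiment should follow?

Let's ask what else differs between treated and lipopolysaccharide-only wells, given that vehicle is matched. Toxicity could remove the surface that monocytes attach to, but halving the counts that way would require losing something like half the monolayer. Our fields are confluent throughout, so that explanation fails. Subtler injury remains possible, but injured endothelium is often stickier.

Could we be harming the THP-1 cells instead? They arrive after the treatment period and meet any residual compound for only an hour. Killing half of them that quickly at 10 µM is unlikely, and rinsing the monolayers before adding them also minimizes direct effects on their integrins.

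Now we size the effect. If baseline is 1 and stimulation gives 5, treatment gives about 4.5, 3.5 and 2.5, so the top dose removes roughly 60% of the induced adhesion.

We should read this as concentration-dependent suppression of endothelial activation, most likely through reduced adhesion molecule expression, although matching dexamethasone does not imply sharing its mechanism. Next we should measure surface ICAM-1 and VCAM-1 under the same conditions, with viability alongside and E-selectin at about four hours. If expression falls, blocking antibodies and early NF-κB p65 translocation can test the functional link and upstream pathway.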